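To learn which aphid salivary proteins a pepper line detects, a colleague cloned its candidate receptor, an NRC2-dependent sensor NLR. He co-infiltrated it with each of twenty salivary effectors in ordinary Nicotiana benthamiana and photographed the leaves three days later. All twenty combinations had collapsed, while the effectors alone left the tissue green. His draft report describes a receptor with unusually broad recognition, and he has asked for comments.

Every dead spot contained the sensor, and nothing yet shows that an effector was needed. A foreign sensor can switch on the NRC helpers of N. benthamiana by itself, which would give exactly these photographs.

Infiltrate the sensor alone into wild type and the nrc2/3/4 knockout. If only wild type dies, replace the helpers. Lowering expression may leave the death unchanged, and supplying a pepper helper in wild type removes none of the resident ones.

Working in the knockout, try 35S-driven pepper NRC2 first. It must leave tissue healthy both alone and with the sensor, and it must support death with a known compatible sensor and effector. Pepper origin guarantees neither property, so try other NRCs if it fails.

Then repeat the panel in knockout leaves with sensor, validated helper and one effector in each spot, beginning at OD600 0.2. Read on day three beside a no-effector control and the known pair plus helper. Retest hits with an unrelated sensor. The evidence for this remedy is narrow, so his pilot must establish whether it suits pepper.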